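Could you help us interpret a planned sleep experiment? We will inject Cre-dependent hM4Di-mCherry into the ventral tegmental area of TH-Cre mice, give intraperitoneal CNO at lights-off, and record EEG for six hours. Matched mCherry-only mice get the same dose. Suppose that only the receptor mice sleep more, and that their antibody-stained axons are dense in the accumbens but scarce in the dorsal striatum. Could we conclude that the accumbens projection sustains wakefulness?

Most readers would ask whether CNO is sedating the mice through conversion to clozapine, but your dosed controls cover that.

I would look instead at how you decide where the neurons go, which is by following a tag attached to one of their proteins. Cells don't necessarily deliver a protein equally to all their branches. A poorly supplied branch can be invisible, yet it still depends on the cell body for its impulses.

Your tag follows the receptor, while injected CNO reaches the cell bodies and can reduce output along stained and unstained axons alike. The manipulation can therefore look more selective than it is, and you might credit the accumbens with an effect that partly belongs to the dorsal striatum.

In this system, hM4Di-mCherry can label a narrower territory than unfused mCherry, even with antibody amplification and similar midbrain expression, probably because the two are trafficked differently. Scarce dorsal label would show little detectable receptor there, without showing that few dorsal projections were open to inhibition.

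Map the axons in your mCherry-only mice. Confirm that both groups have similar labeled cell bodies, checking for spread into the substantia nigra, then stain and image matched striatal sections identically. Treat any additional territory as potentially affected. To test the accumbens-projecting neurons, put a retrograde Cre-dependent Flp vector in the accumbens and a Flp-dependent receptor in the midbrain, and repeat the recordings, remembering that their collaterals remain exposed. Until then, attribute the extra sleep to inhibition of the transduced population as a whole.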